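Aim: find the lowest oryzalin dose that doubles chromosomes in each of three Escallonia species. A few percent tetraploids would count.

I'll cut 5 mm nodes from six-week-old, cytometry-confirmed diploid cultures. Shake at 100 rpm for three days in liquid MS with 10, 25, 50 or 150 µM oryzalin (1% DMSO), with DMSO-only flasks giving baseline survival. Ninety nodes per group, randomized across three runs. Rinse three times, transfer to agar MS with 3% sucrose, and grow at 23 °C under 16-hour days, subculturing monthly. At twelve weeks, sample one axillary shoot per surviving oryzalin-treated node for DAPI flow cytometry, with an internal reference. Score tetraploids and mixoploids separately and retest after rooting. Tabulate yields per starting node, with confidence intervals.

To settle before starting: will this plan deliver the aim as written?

I picture a cell in an axillary bud that has just been cut from its shoot and submerged. Oryzalin can double its chromosomes only if it attempts mitosis during exposure, so a slowly waking bud might escape. However, these nodes come from young cultures, and three days in shaken medium should catch some divisions. Shaking also limits oxygen shortage, while the DMSO flasks will reveal injury from solvent or submersion. I see no strong reason to alter the exposure.

After rinsing, a doubled cell competes with diploid neighbours and may contribute only part of a shoot. Scoring mixoploids separately and retesting after rooting deal with that reasonably well. Sampling one shoot will miss some events, but it gives a consistent practical yield per starting node.

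That cell's lineage also goes through wounding, solvent exposure and twelve weeks of culture, whether or not it meets oryzalin. Cultured plants sometimes double spontaneously, and a stock that reads as diploid can contain small tetraploid sectors that later form shoots. Axillary growth is usually stable, so I expect a low background, but it could differ among these species. Here a few percent counts as success, which means only about three nodes out of ninety. Because only treated shoots reach the cytometer, three tetraploids at 10 µM would be credited to oryzalin even if the controls contained just as many. Retesting would confirm their ploidy without establishing its cause.

If 10 µM does work, the true minimum may lie lower, but that would be apparent and would still identify the lowest effective dose tested.

I would make one change: put the DMSO-only shoots of each species through the same cytometry and retesting, and choose the lowest dose whose yield convincingly exceeds that background. I cannot say that spontaneous doubling will occur, but I am fairly sure that leaving it unmeasured risks selecting a dose that is too low.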